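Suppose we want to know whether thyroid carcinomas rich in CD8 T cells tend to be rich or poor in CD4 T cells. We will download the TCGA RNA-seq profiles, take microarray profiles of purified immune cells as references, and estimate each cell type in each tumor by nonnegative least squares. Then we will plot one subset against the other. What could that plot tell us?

In this cancer, expect a downward slope, as though one subset drove out the other. You should bet on a fitting artifact. Squaring makes a tenfold residual count a hundredfold, so the likely culprits are a few enormously expressed genes moving signal between two similar references.

Start as usual. Batch-correct tumors and references together, keep just one of any cell types correlated at 0.9 or above, and drop every signature gene in any reference's top 1% by expression. Notice that this misses genes that are extreme only in tumors.

So after fitting, compute Pearson's r between CD4 and CD8 across tumors. At -0.3 or below, find the highest remaining signature gene in each tumor, delete that whole collection from all tumors and references, and fit again. Keep going until r is above -0.3.

Have we improved accuracy? That has not been shown, and we may have discarded real subset differences, so confirm that distinguishing markers survive. Our stopping rule chose the final r, which therefore validates nothing. Report the deleted genes and both correlations, and take the question of displacement to tissue staining.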